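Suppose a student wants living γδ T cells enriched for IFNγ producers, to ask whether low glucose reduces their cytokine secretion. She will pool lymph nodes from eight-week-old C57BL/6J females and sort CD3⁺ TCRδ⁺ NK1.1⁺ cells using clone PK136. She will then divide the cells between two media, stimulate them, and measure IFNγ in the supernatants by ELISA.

**1. Under what circumstances would this gate be likely to collect the wrong cells?**

It would probably do so with FVB/n donors. In lung and lymph nodes from young adult females of one FVB/n colony, NK1.1 staining is stronger on the CD27⁻ γδ subset, which leans toward IL-17. Someone using that strain should check cytokines in a pilot before trying a CD27⁺ sort.

**2. Which detail decides whether that concern applies to her?**

Her mice are C57BL/6J. In their lymph nodes, NK1.1 is higher on CD27⁺ γδ T cells, the subset that leans toward IFNγ. The marker therefore points toward the population she wants, and enrichment is all her question requires.

**3. How should she carry out the experiment?**

She should exclude dead cells and doublets, gate CD3⁺ TCRδ⁺ events, and place the NK1.1 boundary with a fluorescence-minus-one control. Each pool should supply equal cell numbers to both media, so that the conditions start with the same mixture. She should go ahead with the NK1.1⁺ sort as designed.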